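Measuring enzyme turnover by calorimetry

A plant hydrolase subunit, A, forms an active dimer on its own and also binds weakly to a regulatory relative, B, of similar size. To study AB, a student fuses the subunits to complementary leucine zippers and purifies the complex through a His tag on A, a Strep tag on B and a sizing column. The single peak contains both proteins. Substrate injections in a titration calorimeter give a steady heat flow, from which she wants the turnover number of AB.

Heat flow sums the work of every enzyme in the cell, so first establish which dimers are present. A strong homodimer can persist despite zippers and two affinity steps, and may make up about half the pool. AA coelutes with AB, and the mixture still gives both gel bands.

Measure the molar ratio R of A to B in the assayed pool by quantitative mass spectrometry, and check for drift across the peak. If only AA and AB are present, the heterodimer fraction is f = 2/(R + 1). Next, measure pure AA under matched conditions and express both rates per dimer. For independently acting species,

k_AB = [k_obs − (1 − f) × k_AA]/f.

Propagate the uncertainty in f. At f = 0.5, the true rate can lie anywhere from zero to twice the observed one.

This correction rests on mass balance and needs an experimental check. Seek a mutation that breaks AA while sparing AB, as replacing EGFR's dimerization arm does for EGFR/HER2, then remeasure composition and rate. Until composition is known, report only the activity of the preparation.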